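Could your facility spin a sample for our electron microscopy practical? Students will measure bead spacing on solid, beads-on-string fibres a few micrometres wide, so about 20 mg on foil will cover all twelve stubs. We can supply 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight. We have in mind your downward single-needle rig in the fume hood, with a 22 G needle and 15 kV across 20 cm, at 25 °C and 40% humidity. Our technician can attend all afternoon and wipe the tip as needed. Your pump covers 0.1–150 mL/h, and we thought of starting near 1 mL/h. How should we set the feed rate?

At 20% polymer by weight, 20 mg of fibre requires 0.1 g of solution, or roughly 0.11 mL. A feed of 1 mL/h delivers this in about seven minutes. Even if only a quarter lands on usable foil, collection takes about half an hour, so throughput gives no reason to use the upper range of the pump.

Ethanol dissolves the polymer, but it also evaporates from the meniscus, helped by the draught of the hood. Water moderates that evaporation, but it is a nonsolvent for ethyl cellulose and becomes enriched as ethanol leaves. Together they can produce a skin at the needle, especially when a slow feed renews the droplet infrequently. That would threaten a long, unattended run. Here a technician can wipe the tip, and an afternoon allows many interruptions while accumulating minutes of spinning.

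The same water enrichment, together with moisture from the air, may pit or wrinkle the fibres in flight. At 40% humidity the contribution from the air should be modest, and surface texture would not prevent students from locating bead centres. The low-viscosity grade makes the solution easy to pump, while its short chains also entangle weakly, allowing surface tension to gather the jet into beads. This is usually a defect, but here it is the desired specimen.

The feed itself supplies solvent as well as polymer. Raising it greatly might keep the tip clear, but more liquid would have to dry over the same 20 cm, and any excess that the field could not draw away would drip onto the foil beneath. That would exchange a manageable nuisance for a risk of fused or redissolved fibres. Wiping briefly disturbs the jet and may broaden the distribution of spacings, which is acceptable in a practical with no prescribed spacing.

Set the feed at 1 mL/h as proposed, wiping the tip as needed, and collect until about 20 mg is on the foil.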